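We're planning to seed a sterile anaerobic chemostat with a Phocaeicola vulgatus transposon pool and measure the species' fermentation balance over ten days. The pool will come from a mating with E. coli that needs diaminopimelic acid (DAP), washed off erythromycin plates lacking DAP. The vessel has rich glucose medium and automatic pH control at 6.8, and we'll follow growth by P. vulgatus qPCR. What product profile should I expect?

People generally worry first that accumulating acid will distort the fermentation, but your pH control prevents that drift.

I'd look further upstream, where a second species helps build the pool and is then excluded by one nutritional requirement. Such a barrier can leak, and rare survivors can become a sizeable population when they're moved into fresh, sterile surroundings. Counting only the intended species gives no warning.

P. vulgatus alone should yield mainly acetate and succinate, with some propionate depending on the medium. E. coli fermenting the same glucose would tend to add ethanol, formate and lactate, while taking sugar from the recipient. You could end up publishing the balance of two organisms under one name.

A DAP-dependent donor can survive this kind of selection and turn up in germ-free mice. The route is uncertain, though cross-feeding and escape from the requirement are plausible. For a chemostat it is only a suspicion, so test it. Plate the grown inoculum aerobically, with and without DAP. Growth confined to the supplemented plates points to donor, and growth on both to an escapee or another contaminant. If it is donor, add a separate counterselection that P. vulgatus tolerates, then recheck purity and insertion diversity. Even if nothing grows, run E. coli qPCR on the effluent samples used for chemistry, with extraction blanks and a donor-spiked control, and confirm positives by donor markers and culture. Treat the profile as that of P. vulgatus only once both inoculum and vessel pass.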